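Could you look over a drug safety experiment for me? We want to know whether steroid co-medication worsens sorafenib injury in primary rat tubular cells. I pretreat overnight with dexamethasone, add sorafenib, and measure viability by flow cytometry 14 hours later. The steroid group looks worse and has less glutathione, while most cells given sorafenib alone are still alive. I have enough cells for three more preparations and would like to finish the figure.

Your sorafenib controls are still mostly alive, which means you have sampled only the beginning of the injury. Low glutathione fits that early disadvantage. However, dexamethasone can also induce ferritin and restrict ferrous iron, so the ranking may flip later. Repeating the same endpoint would miss this.

First, use all three preparations for time courses with identical pretreatment. Try 10, 14, 18, 24 and 30 hours, extending until control death is extensive.

Second, divide the combination's viable fraction by that for vehicle plus sorafenib, separately for each preparation and time. Values under 1 show harm, and values over 1 show protection. Report a reversal only if both are supported and treatment interacts with time.

Third, add ferritin heavy chain and labile iron to early and late glutathione measurements, including dexamethasone alone. Use 1 µM FerroOrange for 30 minutes in serum-free medium and read immediately, unwashed. Ferritin can rise during sensitization, so it cannot prove protection.

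Finally, include ferrostatin-1 and deferoxamine, because sorafenib can kill in other ways.

Crossing is documented only with erastin in one human line, so your cells may differ.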